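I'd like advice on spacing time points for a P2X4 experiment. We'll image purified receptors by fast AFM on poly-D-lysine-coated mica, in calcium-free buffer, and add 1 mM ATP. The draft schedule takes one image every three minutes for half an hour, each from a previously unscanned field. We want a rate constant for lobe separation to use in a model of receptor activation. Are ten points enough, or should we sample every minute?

Cumulative tip damage is the usual worry in so long an experiment, but moving to a fresh field each time deals with that. I'm more concerned that you are timing a molecule while something holds it tightly. A rate measured that way can reflect how slowly its parts pull free of the support, or how little ligand the support leaves available. The curve may still be smooth and reproducible.

With polylysine underneath, expect lobes to emerge and spread over many minutes, which would make either schedule seem well chosen. Yet loosely adsorbed P2X4 passes through similar stages within about five seconds of ATP uncaging. Your model could inherit a constant hundreds of times too small. The coating is probably responsible, though its effect hasn't been separated from those of pH and ATP delivery.

Change to weak adsorption, and then schedule in seconds. Cover freshly cleaved, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes. Rinse into calcium-free imaging buffer at pH 7.4, adsorb the protein for 30 minutes, and rinse gently. Add 200 µM caged ATP, with the photolysis yield calibrated, record a baseline, and uncage while filming one field at two frames per second. The receptors won't all stay in place, so relocate them frame by frame and build each half-second point from an average of about ten.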